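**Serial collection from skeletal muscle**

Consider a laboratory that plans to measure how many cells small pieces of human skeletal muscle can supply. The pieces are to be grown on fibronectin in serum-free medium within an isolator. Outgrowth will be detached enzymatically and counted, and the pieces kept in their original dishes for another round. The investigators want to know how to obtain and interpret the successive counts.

A low repeat count need not mean exhaustion. Human atrial explants on fibronectin in serum-free isolator culture yield little after their first enzymatic harvest, although cells can keep emerging. Recoating gives them a robust second harvest, but whether muscle responds similarly is not established.

Should muscle yields decline, distribute the next specimen evenly across replicate dishes. Following the first harvest, recoat half with 10 µg/mL fibronectin in saline for 30 minutes before returning them to complete medium, and only refeed the remainder. Collect both groups after equal intervals, and let viable counts decide the routine.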